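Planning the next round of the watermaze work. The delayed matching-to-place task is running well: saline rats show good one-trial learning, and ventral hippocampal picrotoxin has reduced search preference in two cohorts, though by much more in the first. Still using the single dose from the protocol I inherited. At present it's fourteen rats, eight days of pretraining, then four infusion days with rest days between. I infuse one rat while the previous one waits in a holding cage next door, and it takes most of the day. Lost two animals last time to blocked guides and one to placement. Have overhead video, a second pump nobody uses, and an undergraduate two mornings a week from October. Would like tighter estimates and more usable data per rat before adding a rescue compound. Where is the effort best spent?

I'd put the effort into repeated probe trials within each rat. Search preference from one probe is noisy, and that alone could explain your cohort difference. Make trial two a probe on every infusion day, ideally with an on-demand platform that rises after 60 seconds.

If your approval allows, go to six infusion days: saline, half dose and your current dose, twice each, counterbalancing order and platform location. That helps you find a reliable, submaximal deficit to rescue. If precision matters most, run three saline and three drug days instead.

I wouldn't raise the dose, since even 100 to 150 ng per side can cause seizure signs, which could inflate a deficit. Tolerance varies, so check yours by watching for wet-dog shakes, twitching or wild running for 30 minutes after infusion, including in the holding cage. If they appear, keep that rat out of the water and lower the dose.

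Next, fix the interval between infusion and swimming, since variable waiting means variable drug effect. Have the undergraduate run timed, staggered infusions with coded solutions while you test blind, booking infusion days on their mornings. The second pump only helps if infusing is the bottleneck.

To protect your numbers, use stylets cut flush with the guides under dust caps, check them during daily handling, and verify each infusion by bubble movement. Implant sixteen to eighteen to finish with about fourteen.

Before any surgery, plot each existing rat's effect against placement, waiting time and saline performance, and check the videos for thigmotaxis and seizure signs. Power the rescue study on the smaller cohort effect, allowing for only partial reversal.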